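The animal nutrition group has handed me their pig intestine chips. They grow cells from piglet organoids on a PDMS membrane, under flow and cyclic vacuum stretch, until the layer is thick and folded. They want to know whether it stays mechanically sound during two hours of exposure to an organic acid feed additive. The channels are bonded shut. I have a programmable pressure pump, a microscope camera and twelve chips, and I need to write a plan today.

My first thought was to compare stretch at a fixed vacuum, but PDMS supplies so much of the stiffness that I could lose every cell and see no difference. Recoil speed is more promising. For parallel springs k and dampers η, τ ≈ (η_device + η_tissue)/(k_device + k_tissue), so soft tissue can slow recovery through damping alone. A mature layer may lengthen it by about half, far more than generic monolayer properties suggest.

1. I'll check that steady strain is linear in pressure, as the standard linear solid model requires.
2. I'll target the retardation time, τ_c, because my pump controls load. A relaxation time would require holding strain fixed.
3. Before dosing, I'll hold about 10% stretch until steady, vent abruptly and film at ten or more frames per second for at least five seconds. I'll repeat each release and watch the focus, since the membrane also moves vertically.
4. I'll convert landmark spacing to strain, fit ε(t) = ε_rest + A·exp(−t/τ_c) after any instantaneous jump and inspect the residuals.
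5. I'll follow dosed and untreated chips for the full two hours. Healthy tissue should hold its value.
6. After setting some chips aside for junction imaging, I'll trypsinize the rest for about an hour, confirm cell removal and remeasure without altering the pneumatics. Everything depends on this baseline, because both PDMS and escaping air contribute delay.
7. I'll report τ_c against that baseline. A fall toward it suggests damage if it exceeds the scatter between releases and between chips.

Experience differs among labs, and the damping explanation is inferred, so pig tissue needs its own calibration. I'll strip one healthy chip first. If nothing changes, I'll check maturity and whether slow venting hides the difference. Even a clear result describes the whole assembly and won't give me a Young's modulus.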